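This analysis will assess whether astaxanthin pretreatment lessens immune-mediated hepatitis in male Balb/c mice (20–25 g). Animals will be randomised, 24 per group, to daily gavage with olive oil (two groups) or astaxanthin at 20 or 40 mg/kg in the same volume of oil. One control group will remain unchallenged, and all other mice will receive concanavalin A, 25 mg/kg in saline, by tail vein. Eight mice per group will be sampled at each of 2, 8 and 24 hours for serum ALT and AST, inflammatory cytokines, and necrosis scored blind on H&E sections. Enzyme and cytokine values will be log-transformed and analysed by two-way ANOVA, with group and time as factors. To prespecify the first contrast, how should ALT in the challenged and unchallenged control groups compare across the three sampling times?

Let's follow ALT from the hepatocyte to the final number. It stays inside the cell until the membrane is damaged. Concanavalin A reaches the liver quickly, binds in the sinusoids and activates T cells, NKT cells and macrophages. Cytokines rise within the first couple of hours, but cell death takes longer, so ALT lags behind them. At 25 mg/kg we have an ample challenge for Balb/c mice. Once released, ALT clears over many hours, so an early burst remains visible the next day.

Could the olive oil move our baseline? It has some metabolic and anti-inflammatory activity, but both control groups receive the same volume. To upset this contrast, it would have to cause major liver injury alone or almost abolish the response to concanavalin A. Ordinary gavage volumes should do neither, and any small shift will be dwarfed by the challenge.

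Then we take the enzyme from blood into the assay. Very active serum can exhaust the substrate and read falsely low, flattening the peak. Routine dilution into the linear range handles that, and it is unlikely to conceal the difference between groups.

So we expect unchallenged mice to stay low and steady, at roughly tens of units per litre. Challenged mice should show little or modest elevation at 2 hours, a large rise by 8 hours, roughly into the high hundreds or thousands, and continued marked elevation at 24 hours. Eight hours is the likeliest highest sampled value, though the true peak may fall between the last two samples, so we needn't require a decline by 24. We can prespecify challenged above unchallenged, expressed as a ratio of geometric means at each time, with 8 hours as the primary comparison and a group-by-time interaction expected. A small difference at 2 hours would not mean the model had failed.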